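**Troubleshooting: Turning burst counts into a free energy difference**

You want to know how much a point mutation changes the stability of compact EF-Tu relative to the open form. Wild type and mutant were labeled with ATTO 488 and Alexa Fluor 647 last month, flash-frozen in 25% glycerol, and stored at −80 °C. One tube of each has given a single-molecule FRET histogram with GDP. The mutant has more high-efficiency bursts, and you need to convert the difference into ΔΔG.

Repeat the measurement with protein that has never been frozen before calculating anything. Thawed, labeled EF-Tu can acquire a population at E = 0.9–1, despite glycerol and rapid freezing. It appears unpredictably, so it need not cancel between tubes.

An artifact fraction f makes a true compact fraction p read as f + (1 − f)p. For illustration, 10% artifact turns 10% compact into 19%, inventing about 0.4 kcal/mol of stabilization.

1. Label both proteins shortly before measuring, and keep them dark on ice.
2. Incubate 0.5–1 µM protein with 10 mM GDP for two hours at 37 °C. Dilute to 50–100 pM with 1 mM GDP and 0.1 mg/mL BSA.
3. Fit the doubly labeled populations, calculate K = p/(1 − p), and use ΔΔG = −RT ln(K_mutant/K_wild-type).
4. Reproduce this in at least three measurements from two purifications.

The artifact's frequency and size are not established, so check every backup against that variant's fresh GDP histogram. Reject it if its fraction above 0.9 rises beyond fresh replicate variation. Trimming those bursts would also remove real compact molecules.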